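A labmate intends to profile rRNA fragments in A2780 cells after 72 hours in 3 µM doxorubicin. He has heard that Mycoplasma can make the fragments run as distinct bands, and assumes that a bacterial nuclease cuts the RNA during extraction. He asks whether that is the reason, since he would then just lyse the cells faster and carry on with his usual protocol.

He is right about the effect. With doxorubicin, infected A2780 cells yield a few distinct bands, whereas uninfected ones yield a smear. How infection does this is unknown, so his nuclease is a guess and faster lysis cannot be relied on. What works is using never-infected cells, or antibiotic-cured cells that retest negative, which removes the bands and preserves the diffuse response. He should check the culture he harvests by Mycoplasma PCR, with positive and negative controls, proceed if it is negative, and repeat in clean cells if it is positive.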